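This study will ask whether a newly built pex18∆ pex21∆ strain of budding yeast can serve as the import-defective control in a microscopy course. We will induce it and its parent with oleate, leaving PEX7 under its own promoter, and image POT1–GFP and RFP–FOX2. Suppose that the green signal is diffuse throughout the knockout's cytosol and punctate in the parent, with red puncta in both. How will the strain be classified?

The analysis will use the images at native expression. Reducing Pex7 about tenfold matters when a mutant appears normal, as Pex13 ∆2–13 does in oleate-induced yeast, because abundant carrier can conceal impaired PTS2 import. Here the cargo is already visibly cytosolic, so there is nothing to uncover. We will score coded images for the fraction of cells with green puncta and compare knockout with parent, using the red puncta to confirm that peroxisomes still import PTS1 cargo. Given the supposed pattern, we will classify the strain as PTS2 import-defective and adopt it as the control.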